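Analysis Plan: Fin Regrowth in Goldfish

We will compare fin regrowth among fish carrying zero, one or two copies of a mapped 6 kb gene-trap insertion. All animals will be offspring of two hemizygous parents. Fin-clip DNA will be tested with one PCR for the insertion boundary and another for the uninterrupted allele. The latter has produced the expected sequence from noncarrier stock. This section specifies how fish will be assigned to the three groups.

Conventionally, two bands mean hemizygous, but goldfish have a duplicated genome, and homozygotes may yield a same-sized homeolog product that is outcompeted in noncarrier DNA. We will therefore sequence the uninterrupted-allele product from each two-band fish and inspect the bases separating the duplicates. Target matches will be classed as hemizygous. Homeolog matches will be classed as homozygous once redesigned primers eliminate their band while preserving it in hemizygous siblings. Should at least twelve carriers all match the target, with no homozygotes found, we will flag the insertion as possibly abnormal and stop assuming Mendelian ratios.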